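Positive voltage cleans platinum, so sensor builders expect it to restore a platinum-nickel glucose electrode. Yet mildly positive holds worsen its decline over repeated scans, possibly because the reaction product clings to oxidized nickel. More generally, a reading can depend on whether a surface's products leave or remain.

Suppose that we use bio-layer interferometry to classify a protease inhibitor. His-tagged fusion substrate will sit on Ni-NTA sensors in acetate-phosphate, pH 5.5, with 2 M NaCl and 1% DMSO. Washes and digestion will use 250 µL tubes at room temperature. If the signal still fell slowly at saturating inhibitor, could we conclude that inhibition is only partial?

Again, the fate of material leaving a surface matters, although here retaining it helps. Acid releases intact substrate, and a tube lets it disperse at around 2.5% per minute. That loss looks like surviving activity, so a complete inhibitor could be classed as partial. In a 4 µL drop, net loss essentially stops, probably because tagged protein rebinds. Cleaved fragments still depart. Classify the compound as follows.

1. After loading, wash for 60 seconds in a tube.
2. Wash for 30 seconds in a fresh 4 µL drop containing matched DMSO, expecting a level baseline.
3. Replace it with 4 µL of enzyme plus inhibitor, and fit from about 2 to 10 seconds.
4. Confirm that an enzyme-free drop with inhibitor stays flat. Count only loss beyond that blank as residual activity.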